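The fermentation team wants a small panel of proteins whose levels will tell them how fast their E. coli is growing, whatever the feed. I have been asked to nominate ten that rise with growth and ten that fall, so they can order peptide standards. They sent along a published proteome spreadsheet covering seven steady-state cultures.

Ordinarily I would rank this spreadsheet's slopes and take the extremes, but that rewards its errors and quirks, and some picks could run backwards elsewhere. I need trustworthy slopes before anyone orders standards. I will collect all wild-type, steady-state datasets spanning at least twofold in growth rate, fit ln(copy fraction) against growth rate within each, and average each gene's slopes with weights of one over the squared standard error. I will rank those averages, check sign agreement, and rebuild from progressively larger random subsets of conditions to see whether the shortlist settles.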